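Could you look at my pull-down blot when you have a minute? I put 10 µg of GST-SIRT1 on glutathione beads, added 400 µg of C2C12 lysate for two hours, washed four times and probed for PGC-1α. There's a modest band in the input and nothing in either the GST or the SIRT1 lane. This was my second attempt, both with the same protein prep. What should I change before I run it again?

I'd check the GST-SIRT1 prep first, since both failures share it and nothing yet shows that it works. Run some loaded, washed beads on a Coomassie gel beside BSA standards, or stain your existing membrane with Ponceau. Full-length fusion runs at roughly 135 to 145 kDa. If you see mostly fragments or free GST, make a fresh prep, inducing overnight at 16 to 18°C.

If the bait is intact, the likeliest problem is too little prey. Pull-downs often recover only a percent or so, and PGC-1α is scarce and unstable. Use 1 to 2 mg of fresh nuclear extract from day 5 myotubes, with protease inhibitors, diluted to 150 mM salt, and load the entire eluate. Confirm your input band against an overexpression or knockdown sample too, as PGC-1α antibodies often detect unrelated proteins.

Your PGC-1α could already be deacetylated at harvest, and enzymes often bind product less tightly than substrate. Try 10 mM nicotinamide on the cells for 24 hours beside vehicle-treated dishes, comparing each pull-down with its own input.

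You may also be washing off a weak interaction. Try three quick, cold washes in 100 to 150 mM NaCl with 0.1% NP-40, and save the unbound fraction.

Include lysate from 293T cells expressing tagged PGC-1α next time, and probe that pull-down for p53 as well. If tagged PGC-1α binds, scale up the endogenous material, pretreated if that helped. If only p53 binds, try co-expressing GCN5 to acetylate PGC-1α, or move to a crosslinked co-IP. If neither binds, replace the bait.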